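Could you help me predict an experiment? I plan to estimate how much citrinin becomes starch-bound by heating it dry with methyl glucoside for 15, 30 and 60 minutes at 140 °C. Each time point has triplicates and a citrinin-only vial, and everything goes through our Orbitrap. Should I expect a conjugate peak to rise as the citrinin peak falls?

Most people would first ask whether heat alone destroys the toxin, but your citrinin-only vials account for that.

What catches my eye is that you would be inferring one material's products from losses in another. A simplified partner can send a reactant down a different route, and a falling peak cannot tell you which route was taken. Methyl glucoside is such a partner for citrinin, though the reason hasn't been established. Expect your toxin to decline with no more than traces of conjugate appearing. You could end up labelling degraded toxin as bound, or deciding that starch binds none.

Run the time course on real soluble starch, with 100 mg per 200 µg citrinin, and add starch blanks. After heating, give each vial 2 mL water and 100 µL heat-stable α-amylase for half an hour at 95 °C. The intact ester will barely register, so follow the products lacking both water and CO₂, chiefly the isomers at m/z 369.154 and their homologues at 531.207.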